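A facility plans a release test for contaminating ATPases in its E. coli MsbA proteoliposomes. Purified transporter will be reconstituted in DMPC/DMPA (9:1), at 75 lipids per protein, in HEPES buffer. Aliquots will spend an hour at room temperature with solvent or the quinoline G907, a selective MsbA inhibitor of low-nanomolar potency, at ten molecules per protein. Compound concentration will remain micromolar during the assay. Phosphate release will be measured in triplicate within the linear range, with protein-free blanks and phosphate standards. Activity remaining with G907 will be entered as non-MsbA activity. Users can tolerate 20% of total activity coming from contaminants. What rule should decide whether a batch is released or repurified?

Counting residual activity as contamination assumes that G907 silences essentially all the MsbA in these vesicles. Low-nanomolar potency says how little compound gives half its effect under some conditions, but does not say how complete that effect is here. The phosphate readout is well covered, since blanks account for spontaneous hydrolysis, HEPES contributes no phosphate, and rates are linear.

The lipid, however, does more than hold the transporter. G907 is hydrophobic and binds within the transmembrane region, so the bilayer both takes it up and governs access to its site. Ten molecules per 75 lipids could mean roughly 12 mole percent compound, enough to perturb the membrane, while a nominal micromolar concentration says little about what is available to bind. DMPC also melts near 24°C and DMPA raises that transition, so the incubation probably takes place in partly or largely gel-phase lipid. That could slow access or favour conformations that bind poorly. An hour and a tenfold excess help, but do not establish complete inhibition.

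This risk runs mainly in one direction. If pure MsbA retained 30% of its activity, every clean batch would fail, and repurification would never rescue it. A low residual remains informative, because surviving MsbA activity only inflates the estimate of contamination.

Release batches whose residual is at most 20%, allowing for assay error, but do not repurify on a higher value until one calibration is done. Take MsbA through additional, independent purification until its specific activity and inhibited fraction stop changing, reconstituting and assaying it exactly as planned. If its residual is negligible, keep the 20% cutoff. If it retains a reproducible fraction f, estimate contamination as (R − f)/(1 − f), where R is the batch's residual fraction, and repurify above 0.20. If f is too large or variable to resolve that limit, G907 cannot serve as the release test in this lipid.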